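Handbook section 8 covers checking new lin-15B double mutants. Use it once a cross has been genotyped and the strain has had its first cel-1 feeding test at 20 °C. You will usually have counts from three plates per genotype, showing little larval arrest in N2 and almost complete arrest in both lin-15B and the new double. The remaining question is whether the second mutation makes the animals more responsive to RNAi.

1. Mix density-matched RNAi and vector cultures to 100%, 85%, 75%, 67% and 50% RNAi by volume. Arrest may barely clear a threshold, so halving the dose can skip the useful range.
2. Pilot these on lin-15B, because evidence for the steep drop is limited and your window may differ. Dilute further only if arrest remains high at 50%.
3. Choose the strongest mixture giving roughly 5–20% arrest, since detecting an increase needs no midpoint.
4. Compare the double with both singles on one plate batch, because small dose differences matter.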